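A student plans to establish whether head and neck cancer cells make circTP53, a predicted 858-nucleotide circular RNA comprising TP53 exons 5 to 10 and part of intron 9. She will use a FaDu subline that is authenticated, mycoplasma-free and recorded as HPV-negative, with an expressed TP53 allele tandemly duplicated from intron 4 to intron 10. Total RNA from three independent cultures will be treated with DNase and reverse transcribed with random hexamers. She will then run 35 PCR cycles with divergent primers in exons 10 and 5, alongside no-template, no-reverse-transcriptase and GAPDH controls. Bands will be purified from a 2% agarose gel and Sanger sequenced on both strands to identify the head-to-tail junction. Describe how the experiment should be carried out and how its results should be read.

Let's draw the duplicated allele first. After splicing, its message can read exons 1 to 10, then 5 to 10 again, then 11. In the middle we have exon 10 joined directly to exon 5, in a linear RNA. That is exactly the junction a circle would give, and our divergent primers face each other across it.

Do the controls help? DNase and the no-reverse-transcriptase reaction exclude DNA carryover, but this template is real RNA. Sequencing cannot distinguish identical junctions, and the intron 9 segment could be spliced into either form. Since the allele is expressed, we should expect this product in all three cultures. Template switching could also create junctions, but it rarely lands reproducibly on exact splice sites, so it is a minor worry.

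As planned, then, we will probably get a clean band and a perfect head-to-tail sequence whether or not any circle exists. To establish circularity, we should split the RNA into RNase R and mock treatments and quantify the junction, checking that linear TP53 and GAPDH disappear while a known circle such as circHIPK3 survives. We avoid relying on 35-cycle endpoint bands, which can reveal mere traces of undigested message. We then run a junction-probed northern blot, looking for a resistant species consistent with an 858-nucleotide circle, distinct from the much longer polyadenylated transcript, and repeat in head and neck cells confirmed to lack the duplication. Those results would support circTP53, whereas a junction that disappears with linear TP53 points to the duplicated message.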